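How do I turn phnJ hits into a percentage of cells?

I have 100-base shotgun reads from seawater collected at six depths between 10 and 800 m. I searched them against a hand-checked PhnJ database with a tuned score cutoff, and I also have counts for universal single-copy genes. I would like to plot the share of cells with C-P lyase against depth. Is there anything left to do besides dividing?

Best answer: Yes, count phnI and phnM too. Despite careful curation, phnJ can come out around ten times higher than an obligate partner and trend the opposite way, probably because short fragments of other proteins match it.

For each gene, divide hits by gene length and mean copies per carrier, then by the mean hits per length of your single-copy genes. Plot a pathway profile only if all three agree in abundance, best-hit taxonomy and direction with depth. Otherwise, recalculate from lineages found for all three. If gaps persist, show every estimate and provisionally favor the lower, taxonomically plausible ones.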